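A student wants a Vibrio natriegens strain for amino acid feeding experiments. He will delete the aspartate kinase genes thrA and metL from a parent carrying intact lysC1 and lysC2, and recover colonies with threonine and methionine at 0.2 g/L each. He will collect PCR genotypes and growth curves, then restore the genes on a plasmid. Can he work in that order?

Recovering a kinase mutant in this species depends on whether an active isozyme remains to supply diaminopimelate (DAP) for the cell wall.

**1. When does deleting first and complementing later run into trouble?**

It does so when the deletion removes the last active aspartate kinase or Asd. No mutants are then recovered, even with DAP added. The evidence is modest and comes from one strain, and the cause is unknown. Such a deletion calls for testing fed and complemented strains side by side.

**2. Does this student's design reach that point?**

It does not. LysC1 and LysC2 remain, so the cells still make their own DAP. Whatever prevents rescue by added DAP has no bearing on them. A mutant lacking ThrA and MetL grows with threonine and methionine at the concentrations he has chosen.

**3. What should he do?**

He needs no DAP, advance complementation or parallel test. He should make both deletions on his supplemented medium, verify them by PCR, record the growth curves and add the genes back afterwards, as planned.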